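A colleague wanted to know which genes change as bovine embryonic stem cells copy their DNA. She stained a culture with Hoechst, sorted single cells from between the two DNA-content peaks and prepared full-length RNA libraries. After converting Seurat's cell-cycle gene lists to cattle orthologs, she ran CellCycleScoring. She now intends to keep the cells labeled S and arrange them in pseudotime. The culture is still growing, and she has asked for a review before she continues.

During S-phase, replicated regions have twice the copy number of unreplicated ones, so a cell's DNA records how far it has progressed. Her ordering should be anchored to that record.

Above all, she should drop the label filter. Seurat's markers come from human tumors, and it assigns G1 whenever the S and G2/M scores are both negative. Because control genes are only coarsely matched, that can happen in more than half of true S-phase mouse embryonic stem cells, with the few S calls marking early S. The proportions in cattle are unknown, but she risks keeping a small, skewed subset. Ortholog conversion does not remove that risk.

Progression markers transfer poorly between cell systems, so she should derive her own.

1. Sort fresh cells across S-phase, plus G1 controls. Lyse each with carboxylic acid magnetic beads to retain chromatin, and use the supernatant for full-length RNA-seq.
2. Amplify the DNA and sequence about four million reads per cell. Count reads in 40–80 kb bins, or wider ones if coverage is sparse.
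3. Correct against the G1 controls and call replicated bins with a two-state hidden Markov model.
4. Excluding X, abnormal chromosomes and blacklisted regions, calculate 100 × replicated bins / analyzed bins. Keep cells scoring 10–90%, since the extremes are hard to tell apart.
5. Fit each gene's log expression against this score with a generalized additive model. Retain genes that pass a false discovery rate of 0.05 and have TPM of at least 1 in at least 20% of cells.
6. Build a diffusion map from those genes and check that it follows the score. Confirm the trajectory in her existing libraries, where PLK1 should rise along it.

Plotting the default labels against the replication score will also show how they behave in her line.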